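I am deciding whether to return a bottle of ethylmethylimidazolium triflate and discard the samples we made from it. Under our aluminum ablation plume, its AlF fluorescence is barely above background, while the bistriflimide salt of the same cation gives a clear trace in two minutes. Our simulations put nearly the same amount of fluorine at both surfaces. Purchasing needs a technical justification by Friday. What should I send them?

Hold the complaint, because sound triflate should look weak. Expect a tenth or less of the bistriflimide signal, even with similarly exposed trifluoromethyl groups. Competing reactions or secondary AlF loss are the likely causes, though neither is established. Judge the bottle against a measured triflate response.

Borrow independently sourced triflate, and check both lots by proton and fluorine NMR. Run them at high fluence, around 42 J/cm² if you ablate at 532 nm, alternating each with bistriflimide at that setting. Integrate over probe delay, cut off before wall-scattered AlF arrives, and divide by the reference integral to obtain r.

Budget for r = 0.07. Equal signal-to-noise takes 1/r times as long under signal shot noise and 1/r² times as long under dominant background. A two-minute reference thus implies about half an hour or seven hours, and your faint trace suggests the latter.

If both lots have clean spectra and agree near 0.07–0.10, this signal gives you no reason to discard anything. That range comes from one apparatus, so give more weight to agreement between your lots.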